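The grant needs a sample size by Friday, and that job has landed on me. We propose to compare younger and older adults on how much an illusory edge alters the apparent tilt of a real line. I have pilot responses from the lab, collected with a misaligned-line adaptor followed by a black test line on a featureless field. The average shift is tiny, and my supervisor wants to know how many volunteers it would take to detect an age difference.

My calculation is only as good as that shift, and the pilot took away the adaptor's lines at test. Dissimilar backgrounds can push transfer close to zero, however well luminance is matched. I might budget for a huge sample to study an effect our display suppresses.

So I will repilot with the test line among uninterrupted copies of the inducers, lying halfway between their former positions. Plain gray and scattered orthogonal dashes will be my equal-luminance comparisons, and lines stopping irregularly before the target will check for intersection effects. I will counterbalance the blocks and keep a real-line adaptor for reference.

Logistic fits will give me the angle producing 50% clockwise answers. Adapted minus unadapted angle, on the same background, is the aftereffect. I will compare backgrounds within people and check slopes, particularly in older volunteers.

For 80% power at two-sided 0.05, I need roughly 16s²/d² people per group, where s is the between-person standard deviation of matched aftereffects and d is the smallest worthwhile age difference. Existing evidence is too slight to promise a gain, so Friday's number will be provisional.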